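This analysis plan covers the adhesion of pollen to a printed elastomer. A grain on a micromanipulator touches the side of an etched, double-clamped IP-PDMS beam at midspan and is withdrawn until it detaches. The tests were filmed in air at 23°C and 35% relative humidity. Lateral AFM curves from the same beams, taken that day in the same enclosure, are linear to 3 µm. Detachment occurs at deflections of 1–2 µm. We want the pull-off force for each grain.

An air calibration misleads when the beams are subsequently used in liquid. Immersion by itself can reduce the stiffness of slender IP-PDMS by a factor near six, although that figure comes from one design, and heating or a couple of days in medium changes little more. Here, calibration and testing shared the same air, so the existing curves apply without correction.

We will obtain S by dividing the slope on rigid substrate by the slope on each beam. Stiffness follows from k = k_c/[(S − 1)cos²θ], using the cantilever's spring constant k_c and tilt θ. Pull-off force will be F = kδ, with δ taken from the last frame before release. All deflections fall inside the verified linear range. We will exclude events in which the grain slides away from midspan or the beam fails to spring back, and report each grain's median and spread.

Should k exceed the prediction of a model lacking prestress, we will retain it unscaled, since such models can substantially underestimate these beams' stiffness.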